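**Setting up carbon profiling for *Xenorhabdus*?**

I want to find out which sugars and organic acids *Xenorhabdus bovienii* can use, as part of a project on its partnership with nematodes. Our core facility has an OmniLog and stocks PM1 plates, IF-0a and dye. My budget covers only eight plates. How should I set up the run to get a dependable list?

Test your suspension fluid on an ordinary microplate before opening any PM1 plates. The related genus *Photorhabdus* respires poorly in IF-0a, so following the kit can make usable substrates look negative. Your organism may be unaffected, but the check is cheap.

Make ammonium-free modified M9: 12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄ and 0.1 mM CaCl₂, pH 6.8. Run it beside IF-0a at 28°C, giving both the same cell density, 1× Dye A, 20 mM mannose and 0.05% w/v Casamino Acids. Include blanks without mannose, since the amino acids also provide carbon.

If neither fluid beats its blank, check the inoculum, viability and whether your strain uses mannose. If both give strong color, try some weaker substrates before adopting supplemented IF-0a. If only M9 responds, the base fluid matters. In that case, run PM1 in the full M9 mix with dye and Casamino Acids, omitting mannose and piloting the supplement from 0.05%.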